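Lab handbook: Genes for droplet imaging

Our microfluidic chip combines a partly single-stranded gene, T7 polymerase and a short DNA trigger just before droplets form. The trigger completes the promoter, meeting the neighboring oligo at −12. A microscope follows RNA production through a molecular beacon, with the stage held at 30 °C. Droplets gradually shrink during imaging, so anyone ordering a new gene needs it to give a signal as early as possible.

1. Order the non-template strand as one piece covering the docking arm, promoter and transcribed region. This matters most. Preserving the strand the enzyme reads seems safer, but it puts the nick in the non-template strand, which can roughly double the wait.
2. Order a template strand covering the transcribed region and promoter, with its 3′ end at −12. A break on this side allows nearly intact performance.
3. Have the trigger supply the remaining template bases and bind the docking arm stably. Deliver at least one trigger per gene so that every promoter can be completed.
4. Image the design alongside intact, trigger-free and oppositely nicked versions, sharing one transcript and enzyme batch. The strand preference rests on few constructs, so its size in droplets needs checking.
5. Compare early fluorescence slopes. Once all the beacon has opened, fast and slow droplets look alike.
6. Repeat the check if you change the stage temperature, junction position, promoter or polymerase, because the preference may not carry over.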